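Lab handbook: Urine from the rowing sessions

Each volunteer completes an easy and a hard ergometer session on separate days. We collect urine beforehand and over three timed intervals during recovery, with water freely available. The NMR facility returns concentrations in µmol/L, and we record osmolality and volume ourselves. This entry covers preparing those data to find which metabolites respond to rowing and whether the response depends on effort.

Osmolality corrects for dilution only when a measured concentration falls in proportion as urine becomes more watery. Noise, imputed constants and some real compounds stay level, so division gives them a false fold change of baseline osmolality divided by later osmolality. A drop from 900 to 300 mOsm/kg triples them. Extra drinking after hard rowing can then imitate an effect of effort. Steps 1 and 3 matter most.

1. Check peak assignments and fits in the most dilute samples, since software can fit noise. Tally values below the quantification limit for every session and interval, because baseline detection does not guarantee detection later. Exclude broadly unreliable metabolites, or limit them to comparisons where they are measurable.

2. Where only a few measurements are below the limit, retain and flag them. Treat true nondetects as censored, because a substituted constant would acquire the drinking pattern.

3. Plot raw concentration against osmolality on logarithmic axes. A slope near one supports division, while a narrow, flat band does not. Repeat within each session and interval, since a real rise during dilution can flatten the pooled slope. No cutoff has been validated, so weigh slope uncertainty and assay precision.

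4. Take dilution-independent metabolites out of the table and record why. Examine any important ones undivided. With heavy drinking, expect these checks to cost a sizable share of the panel.

5. Divide the remaining concentrations in µmol/L by osmolality in mOsm/kg, giving approximately µmol/mOsm. Take logarithms for modeling.

6. Revisit any time course resembling 1/osmolality. Agreement with creatinine or probabilistic quotient normalization offers no reassurance, because both share the weakness.

7. For complete collections, multiply concentration by volume and compare matching intervals between sessions. A normalized difference may not hold as an excreted amount. Spot samples cannot supply this check.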